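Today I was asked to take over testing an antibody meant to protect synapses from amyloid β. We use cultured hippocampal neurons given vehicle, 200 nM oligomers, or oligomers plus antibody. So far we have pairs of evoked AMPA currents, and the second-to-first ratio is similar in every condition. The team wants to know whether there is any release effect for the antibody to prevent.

I can't rule one out from these currents. In culture, this dose can raise release by something like 40%, although higher doses can depress it in slices. A steady ratio could miss a change because it also reflects receptor behavior.

My priority is therefore to express a pHluorin reporter and compare evoked fluorescence across all three conditions with the same stimulation. If oligomers shift the signal and the antibody restores it, that supports protection, even with flat ratios.

Could receptors already desensitized by amyloid be propping the ratio up? Possibly, but that proposal comes from slices and lacks replication. Labs don't even agree that desensitization usually pulls the ratio down. I'll have to find out in our cultures.

As secondary evidence, I'll record every condition in 100 µM cyclothiazide to block desensitization, with equal solvent and exposure. I'll divide the mean second response by the mean first and look for a drop accompanied by a bigger first current. Since cyclothiazide can change release too, sister coverslips will follow the same schedule without it.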